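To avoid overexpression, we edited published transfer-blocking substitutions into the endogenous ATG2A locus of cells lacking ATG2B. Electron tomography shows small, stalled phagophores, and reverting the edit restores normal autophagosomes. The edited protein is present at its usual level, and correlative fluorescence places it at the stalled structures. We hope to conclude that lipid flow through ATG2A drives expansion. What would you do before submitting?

I would establish whether the edited protein still tethers. Reversion ties the phenotype to your substitutions, but it repairs every activity they disrupted. Fluorescence at a phagophore could come from protein attached to just one membrane. There are unquantified in vitro hints that transfer mutants can lose tethering too, with unknown relevance in cells.

1. Find out whether these exact substitutions have passed a tethering test under relevant conditions.

2. If they have not, compare purified edited and normal protein for docking of fluorescent liposomes onto bead-supported membranes. Vary the dose so that a plateau cannot mask weakness, and omit protein from one sample.

3. Measure transfer by dequenching, holding lipids, vesicle diameters and partners constant across both assays. Interpret it alongside docking, because fewer contacts also mean less transfer.

Normal docking with loss of transfer supports a need for lipid flow in expansion. With impaired or untested docking, say that the residues are needed for expansion and that a tethering defect could contribute. More tomograms of stalled phagophores would not remove that qualification.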